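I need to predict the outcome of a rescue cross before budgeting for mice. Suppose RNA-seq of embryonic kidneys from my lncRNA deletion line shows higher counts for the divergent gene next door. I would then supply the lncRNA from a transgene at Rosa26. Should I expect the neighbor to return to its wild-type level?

Most people would order the transgene on the strength of the count table and expect rescue. I can't predict that from counts. A two-exon Hotair deletion makes a normally short RNA stretch to the divergent neighbor in mouse embryos, and I need to find out whether my allele behaves similarly. If an extension caused by missing termination signals drove my increase, RNA supplied from elsewhere should leave it unchanged. Failed rescue would also fit a lost DNA element or a strictly local RNA action, so I'd learn little.

First I'll plot stranded, uniquely mapped reads across the locus and both flanking genes, using kidneys matched for stage, dissection and linked background. I'll find wild-type RNAs that enter the deleted segment and end there, follow them in mutants, and compare retained windows leading to the neighbor. Assembly and strand-specific RT-PCR will test whether any extension is continuous.

If one reaches the gene, I'll have a candidate cause and will describe the increase as allele-associated. I'll then fund a terminator insertion first, asking whether extension and increase both go away.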